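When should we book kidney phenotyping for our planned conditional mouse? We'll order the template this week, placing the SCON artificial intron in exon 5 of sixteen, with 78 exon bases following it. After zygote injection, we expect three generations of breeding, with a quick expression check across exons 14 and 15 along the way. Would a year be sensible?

Your timetable commits you to an inserted splice signal having just one destination. Donors can also reach later acceptors, and measurements elsewhere in the transcript may never show it.

Yours could jump to exon 6, taking out the cassette's stops and those 78 bases without disturbing the frame. You might spend the year breeding a knockout that still makes functional protein. At a susceptible locus, skipping is partial before Cre and essentially complete afterwards, though reports conflict and each allele needs checking.

Before ordering, move the site so that losing the downstream portion causes a frameshift and an early stop. Then schedule qPCR of that portion's junction with exon 6, beside your distant assay, in wild-type, unrecombined and recombined kidney. A larger drop at the nearer junction supports skipping. Keep the booking provisional until you have those results.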